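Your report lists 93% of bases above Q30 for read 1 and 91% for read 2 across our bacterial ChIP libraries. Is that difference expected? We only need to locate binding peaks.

Yes, that's expected, and both values are good. Read 2 usually scores slightly lower because it is sequenced later in the run, after the clusters have been regenerated for the opposite strand. Q30 means an estimated error rate of one in a thousand, so a two point difference in bases reaching it will have no practical effect on locating peaks.

Go ahead with both reads. Trim any adapters, align them as pairs, and call peaks against your input, setting the genome size to that of your organism. There's no need for extra quality filtering or resequencing. Enrichment at known sites and agreement between replicates will tell you much more about how well the ChIP worked.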